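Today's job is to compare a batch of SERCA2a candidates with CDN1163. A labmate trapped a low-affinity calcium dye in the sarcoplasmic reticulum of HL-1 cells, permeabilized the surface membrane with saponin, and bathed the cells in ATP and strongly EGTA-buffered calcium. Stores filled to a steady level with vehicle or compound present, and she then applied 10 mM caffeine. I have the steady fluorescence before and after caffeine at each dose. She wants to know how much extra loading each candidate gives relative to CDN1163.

The signal here comes from calcium inside the store. It rises as SERCA pumps and drops when caffeine opens the release channels, so the gap between the two steady levels reports releasable calcium.

CDN1163 makes an awkward benchmark when a cytosolic dye is used in intact HL-1 cells. There it can delay removal of released calcium, perhaps by slowing the surface exchanger, and the response mixes loading with clearance. Could that reach these readings? She permeabilized the cells, so the buffered bath sets the calcium around the store. Export across the surface membrane no longer controls it, and I am not measuring a cytosolic peak anyway. I can make the ordinary comparison.

For each sample, I'll divide the caffeine-induced drop by the post-caffeine fluorescence to allow for dye loading. I'll subtract the vehicle mean, divide by the corresponding increase at a stated, clearly active CDN1163 dose, and multiply by 100. After averaging replicates, I'll send her the concentration curves with their uncertainty, labelled as extra store signal relative to CDN1163.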